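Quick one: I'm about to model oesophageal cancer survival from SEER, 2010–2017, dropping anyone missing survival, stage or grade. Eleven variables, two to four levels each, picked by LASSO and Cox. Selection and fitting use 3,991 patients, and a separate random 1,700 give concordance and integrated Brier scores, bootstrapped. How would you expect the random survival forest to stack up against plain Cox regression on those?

I'd expect them to finish very close together. As a rough guess, both will have a test concordance around 0.70 to 0.75, within 0.01 or 0.02 of each other, and integrated Brier scores differing by less than about 0.01. Either could come out on top, and a poorly tuned forest could trail slightly.

A forest gains most when there are curved relationships or strong interactions to find. With only two to four levels per variable, Cox with indicator coding already gives each level its own effect, so there is no curvature left to discover. That leaves interactions and non-proportional hazards. There will be some, such as treatment effects that vary with stage or fade over time, but prognosis here is dominated by large main effects that both models will capture. Nearly 4,000 patients with a high death rate is ample for estimating at most 33 Cox coefficients.

Dropping incomplete records could favour better-investigated, longer-surviving patients. However, both models are trained and tested on the same people, so this limits whom the results apply to and is unlikely to change the comparison. Your test patients also play no part in selection, so their scores are a fair basis for it.

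Bootstrap the paired difference using the same resamples for both models. If it is as small as I expect, use Cox, which is easier to interpret and turn into a clinical score.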